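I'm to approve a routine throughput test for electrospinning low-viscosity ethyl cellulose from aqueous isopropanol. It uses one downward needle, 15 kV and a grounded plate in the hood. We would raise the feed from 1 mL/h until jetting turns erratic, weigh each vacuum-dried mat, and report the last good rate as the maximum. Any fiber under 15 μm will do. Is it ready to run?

Retained solvent could inflate the weights, but vacuum-drying covers that. I'm less happy with the stopping rule, which takes the first failure to be permanent. When flow and evaporation compete, going faster can hurt at first and help later, so such a rule may find only the near edge of a gap.

In aqueous ethanol, this polymer falters around 10 mL/h and then settles at 100–150 mL/h, probably by outpacing tip drying. Its fibers there are porous, bead-free and more even than at 1 mL/h. Isopropanol evaporates differently, so I can't promise a recovery, but our reported maximum could be far too low.

I'll approve it with a fixed series replacing that rule: 1, 10, 30, 60, 100 and 150 mL/h, ten minutes each, however untidy the middle looks. We'll verify that the pump doesn't stall, and won't score a cone hidden inside the needle as failure. Our maximum will be the fastest rate that repeatedly jets steadily and shows separate, unbeaded fibers by electron microscopy.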